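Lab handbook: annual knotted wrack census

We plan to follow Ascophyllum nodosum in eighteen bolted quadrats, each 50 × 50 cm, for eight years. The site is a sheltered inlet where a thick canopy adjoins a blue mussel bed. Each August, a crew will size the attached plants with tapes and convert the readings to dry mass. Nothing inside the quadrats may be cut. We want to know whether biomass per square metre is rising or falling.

1. **At every census, starting with the first, record length and basal circumference for individuals over 10 cm.** Measure from holdfast to longest tip, then around all shoots 2–3 cm above the holdfast. The usual predictor, length × maximum circumference², is risky here because field experience suggests that mussels enlarge the widest girth. An extra 10% would add 21% to a proportional mass estimate, so a good settlement year could pass for growth.

2. **Keep tape height and tension constant, and note fouling.** Readings must be comparable between crews and years.

3. **Add maximum circumference only while shoots part without damage.** Pulling heavily fouled shoots apart can break the plants we are following.

4. **Record length alone for plants of 2–10 cm, and count smaller ones.** This keeps young plants in the census.

5. **Measure, harvest, clean, dry and weigh calibration plants outside the quadrats.** Regress log mass on log(length × basal circumference), using log length for the 2–10 cm class. Expect about twice the log-scale scatter that the usual predictor gives on harvested plants.

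6. **Check both girths on about 20 heavily fouled outside plants,** since how much error the basal reading removes is unsettled. Measure length and both circumferences twice in place, noting breakage, then harvest, clean, remeasure and weigh. A girth passes if it breaks nothing and agrees between repeats and after cleaning. Prefer the maximum if it passes, and otherwise try the base. If both are inflated, estimate the bias from predicted and actual weights.

7. **Calculate biomass with the calibration for the chosen girth.** Back-transform with a bias correction, because simply undoing the logarithm underestimates mean mass. Sum each quadrat's masses, divide by 0.25 m², and compare years using the same predictor throughout.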